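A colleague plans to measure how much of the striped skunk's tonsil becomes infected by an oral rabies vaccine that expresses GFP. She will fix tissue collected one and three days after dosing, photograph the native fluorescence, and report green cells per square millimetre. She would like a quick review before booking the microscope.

She should add a nucleoprotein (N) stain. In fixed fox tonsil, some N-positive cells lack detectable GFP, apparently more so after the first day, so green counts could miss infection. That evidence is only visual, and skunks may differ. To check, she should find cells by N and note GFP separately, using identical settings and thresholds from uninfected tissue. If N-only cells stay rare, her plan stands. If they are common or increasing, she should identify them with cell-type markers, count intact epithelial cells with inclusions, and list phagocytes and debris separately.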